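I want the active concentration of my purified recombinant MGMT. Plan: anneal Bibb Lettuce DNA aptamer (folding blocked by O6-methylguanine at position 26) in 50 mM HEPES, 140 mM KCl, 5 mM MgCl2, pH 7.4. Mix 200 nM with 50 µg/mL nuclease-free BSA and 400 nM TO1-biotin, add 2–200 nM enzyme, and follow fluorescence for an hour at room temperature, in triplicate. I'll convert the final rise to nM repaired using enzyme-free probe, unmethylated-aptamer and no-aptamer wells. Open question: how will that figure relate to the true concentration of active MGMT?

The nM repaired should approximately equal the nM of active MGMT in the well, provided probe is in excess and the trace has levelled off.

MGMT transfers the methyl group irreversibly to its own active-site cysteine, so each active molecule repairs one aptamer and inactive protein contributes nothing. The endpoint is therefore a titration.

Could another repair enzyme or a nuclease switch the probe on? It would take a contaminating methyltransferase at a molar amount comparable to MGMT, which is implausible in a purified preparation. The BSA is nuclease-free, and cutting the aptamer would tend to destroy fluorescence anyway.

For the conversion, nM repaired = 200 × (sample − enzyme-free probe) / (unmethylated aptamer − enzyme-free probe), with the unmethylated standard also at 200 nM and all wells read at the same time.

Plot this against nominal enzyme and fit the linear region, leaving out points near 200 nM, where probe runs short and completion slows. The slope is the active fraction, and multiplying it by the nominal stock concentration gives the active concentration.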